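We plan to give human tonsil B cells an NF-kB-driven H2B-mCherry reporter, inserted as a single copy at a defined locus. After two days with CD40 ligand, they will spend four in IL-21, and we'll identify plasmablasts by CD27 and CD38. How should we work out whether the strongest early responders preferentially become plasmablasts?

Variable copy number, the familiar reporter problem, is excluded by your targeted insertion. But a change of cell identity lies between the event and its readout. Anything deposited earlier may be kept or cleared according to what the cell becomes, so the outcome can rewrite its supposed predictor. If plasmablasts clear mCherry faster, endpoint brightness would make strong responders seem weak.

That is untested for your construct. In mouse B cells, however, the Notch reporter H2B-Venus doesn't behave as a simple diluting archive. Dimness grows more common with plasma cell differentiation at equal divisions, for uncertain reasons. About half of marginal zone cells also start dim despite high Hes1, and appear better primed to differentiate.

I would therefore classify cells on day two. Sort bright and dim fractions, check an endogenous target such as NFKBIA in each, and culture them separately with a far-red division dye. Compare their plasmablast yields. Trust endpoint mCherry only if, after background subtraction, it halves per division in plasmablasts and other cells alike.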